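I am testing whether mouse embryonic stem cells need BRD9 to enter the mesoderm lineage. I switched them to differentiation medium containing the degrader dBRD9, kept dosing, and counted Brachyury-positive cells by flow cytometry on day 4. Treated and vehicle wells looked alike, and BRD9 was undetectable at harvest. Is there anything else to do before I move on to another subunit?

Repeat the experiment with dBRD9 added a day before the switch and maintained throughout. Your cells met the cue with BRD9 still present, and even rapid removal can miss an early decision. At the switch, check that BRD9 is gone and OCT4 and NANOG remain.

If an effect appears, vary the start day while treating to the end. Separately, hold the early start fixed and vary washout, confirming that the protein returns. The one-day lead is borrowed from BRG1 in human neural induction, so try a longer one too before calling BRD9 dispensable.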